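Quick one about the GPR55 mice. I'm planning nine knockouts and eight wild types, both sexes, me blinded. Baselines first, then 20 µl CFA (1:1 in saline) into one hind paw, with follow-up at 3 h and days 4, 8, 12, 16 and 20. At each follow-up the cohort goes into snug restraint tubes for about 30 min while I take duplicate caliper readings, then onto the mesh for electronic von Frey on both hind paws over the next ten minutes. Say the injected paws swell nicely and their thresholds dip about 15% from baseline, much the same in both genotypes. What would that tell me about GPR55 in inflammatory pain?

The size of the dip matters first. CFA that produces a well-swollen paw usually lowers mechanical thresholds by roughly half or more, so 15% is unexpectedly weak even for the wild types.

The testing order offers a likely reason. Thirty minutes in a snug tube is a standard way to produce stress-induced analgesia, which can persist for tens of minutes. Every follow-up threshold falls inside that window, whereas the baselines apparently have no preceding restraint. The effect could plausibly conceal much of the hypersensitivity while leaving swelling intact. Sessions days apart cannot be relied on to habituate it away, and ten minutes also gives the mice little time to settle on the mesh.

Treating both genotypes alike does not solve this. With only a 15% response remaining, even halving it would produce a gap of about seven percentage points, easily lost in von Frey variability. GPR55 loss might also alter the stress response itself.

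The result would therefore say little about GPR55 in inflammatory pain, although it would suggest that gross swelling does not require the receptor. Von Frey testing should come first, after 30 to 60 minutes of quiet acclimation, exactly as at baseline, with brief caliper measurements afterwards. Similar genotypes would become informative once wild types show robust hypersensitivity.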